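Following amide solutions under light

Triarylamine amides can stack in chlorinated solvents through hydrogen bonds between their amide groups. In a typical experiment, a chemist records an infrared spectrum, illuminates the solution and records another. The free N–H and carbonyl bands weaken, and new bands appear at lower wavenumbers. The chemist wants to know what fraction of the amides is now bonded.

A few percent of light-generated radical cations can change the spectra of several times as many molecules, apparently by mixed-valence association. Free N–H loss therefore sets only an upper bound on bonding, and subtracting the radical fraction cannot correct it. Divide the free band's area by its fully dissociated value, subtract this from one, and report "at most" that fraction. Red shifts alone prove nothing, since oxidised species absorb near 3200 and 1566 cm⁻¹. Claim assembly only when the 3290 and 1655 cm⁻¹ bands outgrow a dark control and scattering agrees. Few compounds have been examined, so check your assignments against EPR kinetics.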